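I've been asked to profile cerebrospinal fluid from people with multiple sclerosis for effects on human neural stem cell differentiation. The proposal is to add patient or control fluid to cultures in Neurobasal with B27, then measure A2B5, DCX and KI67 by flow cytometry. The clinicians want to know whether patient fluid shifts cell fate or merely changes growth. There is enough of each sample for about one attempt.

Before I could say "growth only", I would need confidence that these cultures can show a fate response. Monocyte-conditioned medium gives me reason to check. In a human embryonic stem cell-derived neural line, it suppresses KI67 in both Neurobasal/B27 and KnockOut DMEM/F-12/B27, yet lifts DCX and A2B5 only in the latter. By passages 20–30 the A2B5 response is gone while DCX still rises. Cerebrospinal fluid may act differently, so I'll spend a little pooled material finding out.

I need cells below passage 10, split between the two bases on one plate, with 2% B27 throughout. Each base gets pooled patient fluid, pooled control fluid, an equal volume of artificial cerebrospinal fluid or a known differentiation inducer. I'll borrow the monocyte schedule as a starting point, with eight days of exposure and an 80% change on day 4. Counting beads will give me absolute numbers, since percentages can climb just because other cells die or stop dividing.

If only one base responds, I'll use it and report the dependence. The individual samples stay frozen until I have read this pilot.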